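# Sampling gut fluid from fish caught at depth

In osmoregulation work, immediate dissection seems the best record of gut chemistry at depth, especially in fish without swim bladders. Yet after an eight-minute ascent, anterior intestinal fluid has over three times the Na⁺, about 50% higher osmolality, more Cl⁻ and less Mg²⁺ than in fish that have recovered in the lab. This holds for blackbelly rosefish reeled from about 400 m at 1 m/s. Whether it extends to other species, gear or speeds isn't established, so check yours.

Plasma osmolality is also higher on deck, and eight minutes of chasing in warming water raises it partway to that level. The likely reason for the gut difference is seawater entering during capture, but this isn't established.

Na⁺ and Cl⁻ fall along the intestine in deck fish, whereas recovered fish show no detectable gradient. Either seawater entry or normal absorption could produce that fall, so it proves neither.

Deck sampling remains suitable for fluid total CO₂ and the magnesium content of intestinal carbonate, which do not differ detectably after recovery. Neither does carbonate mass, although its scatter can hide sizeable differences. Intestinal carbonate is, however, richer in magnesium than excreted carbonate.

For fluid ions and osmolality, proceed as follows.

1. Estimate resting values from fish recovered at habitat temperature, which is 6°C for rosefish, and keep deck samples as a comparison. Recovered fish have typical teleost ion levels and gut osmolality matching plasma, near 330 mOsm. Whether they match wild fish feeding at depth isn't established.

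2. Stagger sampling during recovery and check that values plateau. Plan for weeks of chilled holding with daily water changes.

3. Check for seawater entry using recovered, equally fasted fish. Sample some at rest and others straight after a tow matching your ascent's duration and warming, with a non-absorbed tracer in the seawater for both groups.

4. If towing brings seawater in, first try flagging deck fish whose anterior osmolality clearly exceeds plasma, and estimate their seawater fraction from Na⁺. Compare both measures with the tracer before relying on them, because the screen is unvalidated and the calculation assumes simple mixing.

If towed fish contain extra tracer with higher Na⁺ and lower Mg²⁺, use recovered values as your baseline and treat deck samples as affected by capture. If towing changes nothing, feeding, pressure at depth and decompression during capture remain possible explanations, so report both groups without calling either the wild baseline.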